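Confocal Raman microscopy is used to measure how far an electric field turns liquid crystal molecules at different depths. But the field also changes the refractive index and distorts the focus. Raw intensity ratios can therefore suggest differences in turning that are mostly differences in light collection.

Worm biologists recognise entry into meiosis by staining for the protein HIM-3. In animals lacking the RNA regulators GLD-1 and GLS-1, that stain is absent for unknown reasons, although nuclear shape and other markers show entry.

The mechanisms need not be alike. In both cases, the condition being tested alters the link between an event and its signal.

**Exercise**

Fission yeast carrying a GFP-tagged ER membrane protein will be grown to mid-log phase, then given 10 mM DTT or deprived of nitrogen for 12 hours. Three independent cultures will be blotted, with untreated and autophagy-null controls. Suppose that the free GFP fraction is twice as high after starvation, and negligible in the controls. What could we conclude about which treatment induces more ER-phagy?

**Solution**

This signal also stands a step away from its event, so a treatment could change one without the other. ER delivery corresponds to molecular turning or meiotic entry, and cleavage in the vacuole to focusing or staining. DTT can inhibit vacuolar proteases, leaving delivered reporter to be scored as undelivered. The null control cannot reveal this.

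Both treatments would have caused autophagy-dependent processing, but their ranking would remain open. Limited evidence indicates that blots can even reverse it, probably through impaired proteolysis.

Repeat the treatments in *fsc1Δ* cells, whose autophagosomes cannot fuse with the vacuole. By electron microscopy, count those enclosing a membrane ring in more than 50 cells per condition. Use that count only in fission yeast. In budding yeast, DTT sends ER directly into the vacuole, so image its arrival.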